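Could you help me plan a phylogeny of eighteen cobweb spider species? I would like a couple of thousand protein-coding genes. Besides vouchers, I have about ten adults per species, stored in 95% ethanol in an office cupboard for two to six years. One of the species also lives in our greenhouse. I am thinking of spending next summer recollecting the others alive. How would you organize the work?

Most people would recollect, but cobweb spiders stored like yours can give RNA, and good extracts supply a few thousand shared single-copy genes. My bet is that your cupboard will cover much of the tree, though some animals may fail. Sacrifice a few spares of the greenhouse species, old and recent, beside a live-caught one. Grind them whole, extract with TRIzol, screen by capillary electrophoresis and sequence amplified cDNA from the good extracts. Compare complete conserved (BUSCO) genes and ortholog counts at equal depth. If they come close, try the remaining spares before booking travel.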